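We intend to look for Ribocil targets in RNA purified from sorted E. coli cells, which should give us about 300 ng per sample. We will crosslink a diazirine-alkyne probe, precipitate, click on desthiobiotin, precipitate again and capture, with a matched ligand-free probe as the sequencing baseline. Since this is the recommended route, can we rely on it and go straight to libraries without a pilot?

Your 300 ng is far below the 5–10 µg at which this workflow keeps target recovery comparable to pretagging. Its extra handling can lose about half the material, so check recovery first.

The route itself is right. Pretagged probes can capture substantial unrelated RNA despite passing competition, while the complete click workflow gives two- to threefold better selectivity by RT-qPCR, with some background left.

Take 300 ng of bulk RNA through both arms and assay the FMN riboswitch and two unrelated transcripts. Sequence if riboswitch recovery clearly exceeds the ligand-free control, and otherwise pool more RNA.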